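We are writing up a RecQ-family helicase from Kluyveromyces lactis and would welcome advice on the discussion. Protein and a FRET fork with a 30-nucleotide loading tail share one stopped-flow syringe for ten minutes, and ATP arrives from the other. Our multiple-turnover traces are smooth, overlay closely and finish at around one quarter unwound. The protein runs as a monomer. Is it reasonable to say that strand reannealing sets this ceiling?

Your helicase spends ten minutes with DNA before it sees any ATP. That sequence can lower a plateau about twofold, even with monomeric protein and beautifully repeatable traces, so the ceiling may belong to your protocol.

Move the protein into the ATP syringe, include magnesium, wait the same ten minutes, and trigger unwinding with DNA. Keep final concentrations unchanged and measure both arrangements that day. Evidence beyond Hrq1 is lacking, so let this comparison decide. A higher plateau means your original figure understated the enzyme. Matching plateaus make reannealing worth testing next.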